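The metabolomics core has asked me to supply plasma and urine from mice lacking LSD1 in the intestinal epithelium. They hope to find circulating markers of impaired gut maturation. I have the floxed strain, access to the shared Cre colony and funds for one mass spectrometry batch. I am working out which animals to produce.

A plasma metabolite level pools contributions from the entire gut. If some crypts keep LSD1, their descendants go on absorbing normally and could flatten the differences we want. My choice of Villin-Cre therefore matters most. With Tg(Vil1-cre)20Syr, I would expect as much as two-fifths normal lining and outwardly fit mice. JAX 021504 should delete fully, with slow growth and diarrhea, so I will request it by number.

Two rounds of crossing to fl/fl will give me knockouts and Cre-negative fl/fl siblings. Before producing the sample animals, I will stain rolled duodenum, jejunum, ileum and colon from a few knockouts for LSD1, relying on stromal signal as my control. Positive crypts over counted crypts must be almost zero in each roll, or I change drivers. A PCR band cannot tell me that. I will track weight from day 14 and recount every donor before submitting tubes.

Compensation has not been shown directly, and other labs' findings are uneven, so I will trust my slides over the stock number.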